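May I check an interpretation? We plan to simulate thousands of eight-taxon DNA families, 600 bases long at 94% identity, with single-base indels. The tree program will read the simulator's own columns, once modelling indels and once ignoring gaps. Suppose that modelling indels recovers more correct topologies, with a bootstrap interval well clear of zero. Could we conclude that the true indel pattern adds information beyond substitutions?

Luck would be the first objection, but your interval would answer it. The comparison also relies on a model taking its input groupings on trust, which is hazardous when a fallible procedure made them. ClustalW, for instance, fuses unrelated positions and so forces spurious histories. Even at 94% identity, that can reverse an indel model's topological advantage while sparing its advantage in branch score.

This requires an aligner to make the mistakes, and your design contains none. Every column is homologous by construction, and your claim concerns precisely those true columns. Single-base indels also suit the model's way of counting events.

So yes, the conclusion would follow. Run the comparison as designed, and report the gain as the topological information that correctly placed indels contribute under your simulated conditions.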